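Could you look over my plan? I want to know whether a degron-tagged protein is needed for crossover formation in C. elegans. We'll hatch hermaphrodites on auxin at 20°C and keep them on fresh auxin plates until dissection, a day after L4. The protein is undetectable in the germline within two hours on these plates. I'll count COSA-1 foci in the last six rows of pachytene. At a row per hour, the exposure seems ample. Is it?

Counts like yours come from nuclei that enter meiosis distally and travel down the gonad until you fix them. They cross fewer rows per hour as they go, so a treatment timed to cover mid-to-late pachytene needs about 1.5 times as long as one row per hour suggests. Your worms, however, are on auxin from hatching, before any germ cell enters meiosis. Every scored nucleus will have spent its entire prophase under depletion, whatever its speed. Dissect as planned and compare the counts with your untreated controls.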